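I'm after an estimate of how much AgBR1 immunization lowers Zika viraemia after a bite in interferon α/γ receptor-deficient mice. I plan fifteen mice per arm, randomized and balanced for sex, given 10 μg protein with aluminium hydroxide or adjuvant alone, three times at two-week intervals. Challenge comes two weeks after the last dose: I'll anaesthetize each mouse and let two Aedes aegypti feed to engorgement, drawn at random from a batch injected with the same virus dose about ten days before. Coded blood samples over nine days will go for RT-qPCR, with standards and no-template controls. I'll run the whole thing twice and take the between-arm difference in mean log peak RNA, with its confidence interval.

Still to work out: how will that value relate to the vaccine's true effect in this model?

Let's list what differs between our arms besides immunity to AgBR1. Both get alum, anaesthesia and mosquitoes from the same batch. The virus delivered per bite will vary considerably, but random allocation spreads that across arms, widening our interval without favouring either one.

Could immunity change the feeding itself? Antibodies against saliva might alter probing or the amount of virus deposited, which wouldn't cancel. However, requiring engorgement rules out grossly unequal feeding, and any remaining change caused by vaccination is part of the effect we want to measure after a bite.

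Next we ask whether measurement errors cancel. A standard with the wrong absolute copy number shifts both log means equally and drops out on subtraction. A slope error would scale the difference, but the standard curve checks that, and both arms share the same blood matrix. Peaks in these highly susceptible mice should sit well above the quantification limit. Discrete sampling can miss a peak, and unevenly so if vaccination delays it, but viraemia stays high for a few days and normally peaks before severe illness. With sampling every day or two, that error should be small.

So we expect the value to be an approximately unbiased estimate of the vaccine's true effect on peak viral RNA in this model, with the interval reflecting mouse and bite variation. We combine the two runs with run as a block. A difference of 0.5 log10, for example, would mean a roughly threefold lower geometric mean peak than with alum alone.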